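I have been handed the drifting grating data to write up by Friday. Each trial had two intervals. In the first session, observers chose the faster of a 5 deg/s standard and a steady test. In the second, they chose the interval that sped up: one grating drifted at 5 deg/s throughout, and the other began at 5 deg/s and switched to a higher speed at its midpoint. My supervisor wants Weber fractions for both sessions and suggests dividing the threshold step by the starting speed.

The changing grating begins at 5 deg/s, exactly the speed of the steady one. That decides how I should score it.

I would worry if the step straddled the standard, running from V − d to V + d. The intervals would then end only d apart although the step measured 2d. Reporting the whole step would make an equally sensitive observer seem about 1.4 to 2 times worse, and the lower starting speed would inflate the fraction again.

Here, though, a step from 5 to 6 measures 1 deg/s and also finishes 1 deg/s above the other interval. The numerators agree, and so do the denominators. My supervisor's calculation is right.

I will fit each observer's accuracy against the full step in session two, and against test speed minus 5 in session one. I will take both thresholds at 75% correct, divide them by 5, and report their within-observer ratio with a confidence interval. Nothing needs halving. If the change thresholds turn out reliably higher, I can report poorer performance on that task.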